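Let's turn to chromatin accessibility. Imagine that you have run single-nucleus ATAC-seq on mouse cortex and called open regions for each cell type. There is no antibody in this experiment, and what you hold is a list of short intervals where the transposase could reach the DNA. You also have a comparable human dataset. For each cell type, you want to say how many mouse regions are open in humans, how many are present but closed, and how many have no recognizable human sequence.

That last number depends on the alignment you ask, whatever assay produced the intervals. It is tempting to run liftOver and count the rejects. But its chains record one pipeline's decisions about seeding and filtering matches, and real orthologous sequence gets left out. Relaxing the threshold does not put it back. A separately built alignment has holes too, perhaps just as many, but a good share of them fall elsewhere. Our rule, then, is that a region has to fail twice.

Begin by downloading mouse-to-human chains and an independent multispecies alignment, for example the mammalian EPO set from Ensembl. Check how it was made, because one built on the same chains is hardly a second opinion. Convert your coordinates so that assembly versions agree. Ordinary liftOver is fine for that within-species step.

Now map the regions to human with minMatch 0.1. Send the full list through the multispecies alignment as well, and pass a region if even one base lines up with an actual human base. Anything passed by either route is alignable. For each cell type, add the two success counts, subtract the regions counted twice, and divide by the total. One minus that value is the fraction you report as not alignable by either method. Then split the alignable regions by whether they overlap a human accessibility peak, keeping the closed ones apart from those you could not place.

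Finally, audit the result, since two sources bring two sets of errors. Make the two-by-two table of successes and failures. See whether doubly placed regions land together, browse the gene order around several rescues, and rerun your cell-type comparisons with a tougher base requirement.

Using liftOver alone could roughly double your non-alignable count. That size is not well established, least of all for open chromatin, so let your own table tell you.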